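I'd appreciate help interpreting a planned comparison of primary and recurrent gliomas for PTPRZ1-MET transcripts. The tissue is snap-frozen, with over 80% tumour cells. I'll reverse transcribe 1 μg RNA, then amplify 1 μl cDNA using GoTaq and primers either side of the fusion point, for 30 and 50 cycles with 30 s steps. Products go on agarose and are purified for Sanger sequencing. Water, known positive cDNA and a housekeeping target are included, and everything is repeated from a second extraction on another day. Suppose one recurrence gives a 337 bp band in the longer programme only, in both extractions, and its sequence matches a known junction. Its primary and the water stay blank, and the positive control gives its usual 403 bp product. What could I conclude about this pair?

Let's imagine this call proves wrong and work backwards. Could 50 cycles have manufactured the fusion? Extra cycles encourage mispriming and chimeras, and water cannot reveal artefacts that need tumour template. However, these would have to recreate a precise known junction in two extractions while sparing the primary, which is very unlikely.

Could we have amplified a contaminant? Our positive control gives 403 bp, so it cannot readily explain a sequenced 337 bp variant. Stray 337 bp amplicon could escape a water control, but would have to hit the same tumour twice and miss the other tubes. That is unlikely with separate pre- and post-PCR areas.

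The weaker link is the blank primary. Housekeeping amplification shows that the cDNA is usable, but not that a rare transcript reached the tube. Since the recurrence itself needs more than 30 cycles, a modestly lower level or regional variation could hide the fusion in the primary.

We can conclude that the recurrence contains this PTPRZ1-MET transcript, probably at low abundance, and that it was undetected in the sampled primary. With over 80% tumour cells, a small subclone or weak expression is more plausible than dilution by normal tissue. We cannot say that it arose only at recurrence or drives growth. Junction-specific digital PCR on several regions would sharpen the comparison.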